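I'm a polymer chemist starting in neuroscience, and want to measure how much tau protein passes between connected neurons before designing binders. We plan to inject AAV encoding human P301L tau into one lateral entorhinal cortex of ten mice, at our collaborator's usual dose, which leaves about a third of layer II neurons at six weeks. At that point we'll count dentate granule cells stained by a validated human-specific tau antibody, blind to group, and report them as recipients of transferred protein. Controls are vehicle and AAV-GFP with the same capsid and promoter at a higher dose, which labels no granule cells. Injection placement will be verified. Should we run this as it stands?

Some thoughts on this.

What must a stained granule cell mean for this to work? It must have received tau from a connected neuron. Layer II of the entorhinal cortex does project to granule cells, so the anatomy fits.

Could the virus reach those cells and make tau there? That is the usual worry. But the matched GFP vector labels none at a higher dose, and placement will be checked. Does that control share the tau group's condition? No. GFP should leave the axons intact, while your tau dose kills about two thirds of layer II. With healthy terminals, the control would be far more reassuring.

What could dying terminals release? Tau, but also any vector particles carried down the axon. Granule cells could take those up and make human tau themselves. The antibody would stain them just the same. So the count could overstate protein transfer, or contain none at all. That is a risk, not a certainty, but extra GFP vector cannot test it.

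I would not run it as it stands. Add a group given GFP vector together with the toxic tau dose, matching total particles in the GFP control. GFP appearing in granule cells only with degeneration would mean nonspecific spread, possibly of vector. Also stain for transgene RNA by in situ hybridisation. RNA in granule cells would indicate local synthesis. Tau without RNA or GFP would support protein transfer.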